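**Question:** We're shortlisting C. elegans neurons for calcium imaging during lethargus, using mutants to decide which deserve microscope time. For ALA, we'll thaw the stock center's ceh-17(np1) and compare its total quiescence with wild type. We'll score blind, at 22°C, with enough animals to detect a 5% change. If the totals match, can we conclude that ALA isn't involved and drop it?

**Best answer:** The usual objection to a negative result is low power, but your sample size covers that.

Look instead at the use of one archived strain as a proxy for one defect. Whatever else its ancestors picked up is present in every individual, so replication just measures the combined effect more precisely. People who work with Bacillus WB800 meet this when leftover vector DNA, omitted from the usual genotype, makes untransformed bacteria look as though they have taken up a plasmid.

What your strain's label omits is fln-2(ot611). Either this or another variant in the stock covers up a real shortage of lethargus quiescence, which appears after outcrossing. Matching totals would describe that strain alone, and you would be dropping a neuron whose ablation does reduce quiescence.

Keep ALA on the list. Sequence the fln-2 site in all your strains, crossing males included, and backcross to verified wild type to recover np1 without ot611. Record that line with the stock and wild type. Meanwhile, ask of your first videos whether long spells of motion are followed by longer sleep, because that response is impaired even before outcrossing. Since ceh-17 is also expressed in SIA neurons, follow any deficit with an ALA-specific manipulation.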